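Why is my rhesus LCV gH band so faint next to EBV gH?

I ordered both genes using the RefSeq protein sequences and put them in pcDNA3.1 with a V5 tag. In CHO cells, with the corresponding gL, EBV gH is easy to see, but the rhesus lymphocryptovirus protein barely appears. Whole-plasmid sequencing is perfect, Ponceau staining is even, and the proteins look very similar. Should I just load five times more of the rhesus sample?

**Best answer:** More lysate won't fix the likely cause. RefSeq rhesus gH has a probable assembly error around residue 614. Three extra bases leave the reading frame open but alter a short stretch, removing a cysteine and severely impairing expression. Your plasmid is a perfect copy of that record.

Trace the record's source submission, then get an independent sequence, ideally the long-read one from the same strain. Align both translations with EBV gH and a few other homologues. Read each difference, because percentage identity barely registers this defect. Look for mismatches beside a gap, the missing cysteine and a new proline, and inspect the native DNA there. Check your EBV reference too.

Rebuild that segment to match the resequenced version. Then blot old rhesus, corrected rhesus and EBV gH, each with its gL, using equal total protein and serial dilutions. Normalise unsaturated bands to total protein.

Recovery would identify the segment as the cause. There is no established fold change, and you may not reach EBV levels. If nothing improves, investigate transfection, gL expression, solubility and real species differences.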